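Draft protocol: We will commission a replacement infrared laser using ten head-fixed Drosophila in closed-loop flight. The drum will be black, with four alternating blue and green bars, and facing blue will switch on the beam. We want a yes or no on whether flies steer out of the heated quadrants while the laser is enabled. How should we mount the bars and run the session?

Comments: This fixes a cue on one part of the retina and pairs it with punishment, an arrangement in which placement can decide what is retained. For unknown reasons, color bars on black can give next to no memory at eye level, while bars 20° higher work well.

Your flies may indeed remember nothing of eye-level bars. To mislead you, though, that failure would have to enter your readout, and you are asking only about escape while the heat is available. Flies with no measurable memory still avoid an effective beam, so the ordinary mounting will answer your question.

1. Center the bars at eye level, 90° apart.
2. Align the beam on the fly.
3. Record baseline headings with the laser disabled.
4. Enable it, and check whether time in the blue quadrants falls below baseline.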